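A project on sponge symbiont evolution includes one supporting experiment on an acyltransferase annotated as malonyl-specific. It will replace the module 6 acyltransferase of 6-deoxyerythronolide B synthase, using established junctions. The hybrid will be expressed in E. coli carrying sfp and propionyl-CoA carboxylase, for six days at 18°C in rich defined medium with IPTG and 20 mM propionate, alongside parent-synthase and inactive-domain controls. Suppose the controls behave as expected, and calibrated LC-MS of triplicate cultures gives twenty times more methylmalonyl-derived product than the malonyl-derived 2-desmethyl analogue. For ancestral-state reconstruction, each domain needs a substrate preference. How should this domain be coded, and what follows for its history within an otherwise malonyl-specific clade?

We have a twentyfold product ratio, and we need to know whether it measures the domain's preference. Calibration and triplicates make an analytical artefact unlikely. The parent control shows that the pathway works, and the inactive-domain control argues against another acyltransferase loading module 6. So we can reasonably accept that the new domain transfers methylmalonyl in this hybrid.

Now let's write the product ratio as roughly the domain's selectivity, multiplied by the ratio of available substrates, multiplied by the relative efficiency of downstream processing. We want the first term, but we have measured neither of the others.

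The substrate term could be large. We are feeding 20 mM propionate to cells carrying propionyl-CoA carboxylase, a system built to accumulate methylmalonyl-CoA. Meanwhile, E. coli keeps malonyl-CoA low and draws on it for fatty acid synthesis, and much of a six-day culture will be spent outside active growth. Purely for illustration, a hundredfold excess of methylmalonyl-CoA would let a domain with a fivefold preference for malonyl give exactly our result. The downstream term may lean the same way, since the rest of module 6 and the thioesterase normally handle the methylated intermediate. Established junctions help preserve folding but do not remove that bias, and neither control shows what a known malonyl-preferring domain would make here.

A very strict malonyl domain might resist both pressures, so this one could really be promiscuous or have switched. But our data cannot distinguish a switch from a moderate malonyl preference overwhelmed by the assay. Coding it as methylmalonyl-specific would place a change on its branch that might reflect only our host and synthase.

We should therefore code its preference as unknown, noting that it accepts methylmalonyl in the hybrid. The clade's ancestor remains most plausibly malonyl-specific on the evidence of its other members, and no switch is established. If this branch matters to the story, we should assay the isolated domain with equimolar competing substrates before assigning it a state.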